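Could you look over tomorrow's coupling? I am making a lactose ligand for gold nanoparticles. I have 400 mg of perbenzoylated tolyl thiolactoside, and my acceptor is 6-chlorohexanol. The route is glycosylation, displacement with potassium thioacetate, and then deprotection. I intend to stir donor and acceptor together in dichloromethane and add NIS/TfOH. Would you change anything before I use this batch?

Your premixed reaction is a reasonable choice. Routes to thiol linkers can run into trouble when the acceptor already carries a thioester, because the promoter meant for the thioglycoside probably attacks that sulfur too. In those cases, the donor should be activated before the acceptor goes in. Your thioacetate arrives one step after the coupling, however, and chlorohexanol has no sulfur to compete for the promoter.

Stir the donor with about 1.5 equivalents of the alcohol and activated 4 Å sieves in dry dichloromethane for 30 minutes. Cool to −20 °C, then add 1.2 equivalents of NIS and 0.1 equivalent of TfOH. Follow the reaction by TLC, letting it warm toward 0 °C if the benzoylated donor is slow. Neutralize with triethylamine, filter, wash with aqueous thiosulfate, and purify on silica.

Try a small portion first, as you would for any new pair. Check the mass and look for an anomeric coupling constant near 8 Hz to confirm the beta linkage, then continue to the displacement.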